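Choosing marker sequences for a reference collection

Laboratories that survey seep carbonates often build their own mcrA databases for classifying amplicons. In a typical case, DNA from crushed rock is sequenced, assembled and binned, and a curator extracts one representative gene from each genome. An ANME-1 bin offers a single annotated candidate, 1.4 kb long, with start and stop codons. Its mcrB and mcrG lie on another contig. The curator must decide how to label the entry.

Such a candidate may be a truncated second copy, because the 1.7 kb operon copy can go unannotated when a contig ends inside it. Check the candidate for flanking XerC/XerD-type integrases, then search the raw DNA beyond mcrG against full-length McrA in six frames. Protein searches miss uncalled remnants. Integrases, together with a remnant covering the same gene positions in different surroundings, support labeling the entry a probable truncated duplicate. With insufficient sequence, leave copy number unresolved. The pattern rests on metagenomic assemblies alone and can be checked by PCR.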